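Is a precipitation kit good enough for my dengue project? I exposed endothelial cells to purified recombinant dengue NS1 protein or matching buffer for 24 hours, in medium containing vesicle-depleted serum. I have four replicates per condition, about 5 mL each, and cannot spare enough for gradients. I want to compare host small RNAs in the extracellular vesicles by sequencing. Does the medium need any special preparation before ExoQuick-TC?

Your ordinary kit workflow is appropriate.

Extra preparation matters when cultures release flavivirus particles. Those precipitate with vesicles and contribute genomes, and possibly host RNA, to one side of the comparison. In that setting, heating at 56°C with RNase A already added opens the more fragile virions and digests their contents.

Your cells received a purified protein, so they are producing no virions. Heating would have nothing of that kind to remove and might cost you some vesicle cargo. Go ahead as follows:

1. Take equal volumes of medium and record the cell count and viability for each culture. Dying cells shed material that can change the profile.
2. Centrifuge at 3,000 × g for 15 minutes to remove cells and debris, and move the supernatant to a clean tube.
3. Mix in ExoQuick-TC at 1 mL per 5 mL of medium and refrigerate overnight, checking these details against your kit insert.
4. Collect the precipitate at 1,500 × g for 30 minutes. Aspirate, spin briefly again, and take off the remaining liquid.
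5. Lyse the pellet and extract with a method that retains small RNAs.
6. Prepare libraries from both conditions in the same batch, then compare them with each independent culture as a replicate.

Carry some unused complete medium through the same steps, since even depleted serum can contribute RNA. If you can spare a little material, confirm that you recovered vesicles by electron microscopy and by blotting for markers such as CD9 and CD63.

When you write it up, call the material a vesicle-enriched preparation. Polymer brings down several vesicle types and some protein-bound RNA, which is the usual limitation of these kits and does not prevent your comparison.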